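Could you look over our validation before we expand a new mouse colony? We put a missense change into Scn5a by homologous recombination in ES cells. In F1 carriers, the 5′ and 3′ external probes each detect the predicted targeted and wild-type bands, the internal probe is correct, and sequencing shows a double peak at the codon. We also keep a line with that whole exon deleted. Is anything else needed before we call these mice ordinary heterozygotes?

Yes, you need to show that the targeted chromosome lost its normal exon. A tandem duplication reaching past your restriction sites would give exactly these bands, because its normal fragment runs with the one from the untargeted chromosome.

Crossing to your deletion line would expose it, since knock-in/deletion animals should have no wild-type band. However, those animals may die as embryos if your mutation impairs the channel, so start with the DNA you have.

Run quantitative PCR for sequence shared by the normal and mutant exon, alongside an unlinked reference. Copies equal 2 × (exon/reference in a carrier) ÷ (exon/reference in a wild-type littermate). Use enough replicates to separate two from three. Your double peak cannot do that reliably.

If you get two, expand the colony. If you get three, pause, map the extra material by genome sequencing, and find out whether that allele also makes normal protein. The frequency of such events is poorly known. Meanwhile, write only that the mutation is present and the fragments fit correct targeting.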